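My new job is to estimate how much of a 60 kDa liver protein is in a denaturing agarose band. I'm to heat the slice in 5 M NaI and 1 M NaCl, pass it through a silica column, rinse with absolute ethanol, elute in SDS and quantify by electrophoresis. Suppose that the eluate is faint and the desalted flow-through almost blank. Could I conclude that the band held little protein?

The obvious fear is washing protein away, but that happens with water or 70% ethanol, and my rinse is absolute.

The weak spot is that I'd be balancing the books without counting what remains on the support. Material changed by an earlier treatment can stay there, missing from every liquid I examine.

Here that treatment is the hot iodide, which possibly lets protein oxidise into crosslinked clumps. A well-loaded band could give exactly this result, so I might call an abundant protein scarce.

The chief loss in this procedure appears to be protein that binds and won't elute. I'll add fresh β-mercaptoethanol to about 1% before heating, since reductant at elution alone isn't enough. The salts can stay as they are. I'll also carry a known amount through with and without reductant, reading the bands against an input dilution series, and interpret a faint eluate only once the reduced control comes back well.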